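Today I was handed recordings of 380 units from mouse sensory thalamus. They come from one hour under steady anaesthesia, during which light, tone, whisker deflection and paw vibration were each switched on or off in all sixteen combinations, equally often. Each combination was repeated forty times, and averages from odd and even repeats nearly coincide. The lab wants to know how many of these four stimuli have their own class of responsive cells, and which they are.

Cells that encode the same variable point along the same axis once their responses are centred and scaled. I can therefore cluster the responses and ask which candidates reproduce those clusters, using adjusted mutual information (AMI).

Can I take the count from the highest score? That tends to undercount when correlated candidates have neighbouring clusters and pooling sessions smears them together. I would then need a separate count from regression. Here, though, every combination occurs equally often, so the four candidates are uncorrelated and their axes are at right angles. Everything comes from one stable session with precise averages. Those causes of merging are absent, so I will use the peak as usual.

First, I will average each task-related response into sixteen values, centre responses and candidates, and scale them to unit length. Stimuli can excite or suppress cells, so I will add each response's mirror image.

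Second, I will check that classes exist, by testing whether nearest-neighbour angles are smaller than in random data. Without clusters, the winning set would not describe cell classes.

Third, I will run spherical k-means with two to ten clusters, including odd counts, to obtain partitions U. I am deciding now to accept a two-cluster solution only if it beats mirrored category-free simulations, since mirroring alone could produce one.

Fourth, for each of the fifteen nonempty candidate subsets, I will assign responses to the nearest signed variable by cosine similarity, giving V.

Fifth, I will compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] is its chance expectation and H is entropy. There is only one pool, so no weighting is needed.

Finally, I will inspect the whole grid, jackknife for stability and list the best subset at each size. A stable peak gives the lab its answer, both the number of stimuli and their identities.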